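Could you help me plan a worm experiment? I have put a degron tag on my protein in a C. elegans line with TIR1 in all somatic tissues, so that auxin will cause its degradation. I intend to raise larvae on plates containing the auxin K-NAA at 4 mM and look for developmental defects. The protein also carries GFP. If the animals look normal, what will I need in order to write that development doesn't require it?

Most people would photograph the vanished GFP and consider the case closed. That can mislead you. In larvae with soma-wide TIR1, 1 mM K-NAA clears the protein NHR-25 from vulval precursor and seam cells at least as fast as another auxin, IAA. Yet at 4 mM, depleting it arrests most larvae on IAA and none on K-NAA. Whether your protein behaves similarly is an open question, but if so, your plan could miss a major defect.

Prepare four kinds of plate: 4 mM K-NAA, plain medium, 4 mM IAA and matching ethanol, which is 1% for a 400 mM IAA stock. Spread synchronized eggs across them, and do likewise with the untagged TIR1 parent to reveal toxicity. Watch at least 100 animals per condition for four days, recording arrest, stage and adult gonad shape.

Should the auxins disagree, repeat on fresh plates and publish both outcomes. Should both look normal, check GFP at that dose and stage after at least two hours of exposure. Leftover signal makes the result inconclusive. If it is gone, an invisible remnant could still do the job, so test a null allele before writing that sentence.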